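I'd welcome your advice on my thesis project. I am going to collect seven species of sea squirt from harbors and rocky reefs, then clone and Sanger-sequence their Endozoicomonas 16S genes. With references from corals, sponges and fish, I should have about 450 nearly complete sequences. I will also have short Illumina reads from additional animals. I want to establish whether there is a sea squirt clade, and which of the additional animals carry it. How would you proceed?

Base the claim on agreement among three trees. Likelihood, parsimony and Bayesian analyses of such data conflict on around two-thirds of their splits, pair by pair, so one tree would promise too much. Several host-specific clades do withstand all three.

1. These bacteria can carry divergent 16S copies. Type your clones and references using differences among copies within a genome, retain the dominant type, and note losses per host. This safeguard is unproven and won't remove the conflict.

2. Realign everything retained, with outgroups, and run all three methods on that alignment. Check Bayesian convergence.

3. Calculate pairwise relative Robinson-Foulds distances, the fractions of unshared splits. Build the strict consensus, keeping only clades found in every tree.

4. Afterward, remove other copy types from the Illumina reads and assign the rest with a naive Bayesian classifier at 80% confidence. Expect many, and in some hosts most, to stay outside the sea squirt clade. They may be different lineages or just uninformative.

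Declare the clade specific if it survives and contains only sea squirt sequences from several species and sites. If it collapses, write "unresolved."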